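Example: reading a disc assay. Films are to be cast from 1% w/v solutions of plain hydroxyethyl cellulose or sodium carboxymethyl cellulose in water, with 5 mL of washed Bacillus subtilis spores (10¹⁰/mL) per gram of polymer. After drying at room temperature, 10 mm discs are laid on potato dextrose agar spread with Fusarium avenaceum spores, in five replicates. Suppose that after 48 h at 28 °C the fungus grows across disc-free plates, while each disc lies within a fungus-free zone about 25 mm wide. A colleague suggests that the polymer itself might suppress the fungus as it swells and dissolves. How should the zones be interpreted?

Your colleague's mechanism would need the polymer to act well beyond the film, since a 25 mm zone extends about 7.5 mm past the disc's edge. A swelling film could smother fungus directly beneath it, but neither plain cellulose ether is appreciably antifungal, and both diffuse slowly through agar. A disc weighing roughly a few milligrams also supplies too little solute to lower water activity or shift pH enough to stop Fusarium at that distance.

By contrast, your loading gives about 5 × 10⁷ spores per milligram of polymer. These tolerate drying, can germinate within hours at 28 °C, and give rise to cells that commonly release antifungal lipopeptides. The dissolving film could carry some bacteria outwards, so part of the zone may reflect colony spread and competition, but that is still bacterial antagonism.

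I would read the zones as inhibition by viable B. subtilis released from the films. Spore-free discs would document this, and I would expect the fungus to grow right up to them. Note where bacterial growth ends before attributing the whole zone to diffusible compounds.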